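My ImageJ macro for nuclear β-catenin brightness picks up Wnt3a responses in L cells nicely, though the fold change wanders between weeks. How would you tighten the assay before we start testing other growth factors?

I'd first put vehicle and a full Wnt3a dose series on every plate, then check which end wanders. L cells have very little basal β-catenin, so your fold change divides by a number close to background, and small shifts there swing it widely. Your old raw values may already show this.

- If the baseline moves, subtract the signal from no-primary cells and report responses as a percentage of the plate's vehicle-to-maximal-Wnt3a window.
- If the top or EC50 moves, suspect the ligand. Use one lot in single-use aliquots with 0.1% BSA at −80°C. Including 10 µM CHIR99021 helps, since a steady CHIR response with weaker Wnt3a implicates the protein.
- Standardise seeding density, passage range, serum lot and stimulation time, with 3 to 4 hours a sensible choice.
- Keep fixation, antibody lots and exposure constant, and avoid saturated pixels.
- Have the macro segment on DAPI, never β-catenin, apply flat-field correction, and take the median of several hundred nuclei per well.

Then run the controls on three separate days. A Z′ around 0.5 or better is comfortable for screening, while lower values call for more replicates.

Test each new factor both alone and with a half-maximal Wnt3a dose, because modulators such as R-spondin may do little alone. Record nuclear area and cell count too, as mitogens can change apparent brightness by altering cell shape.

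Factors such as TGFβ can also raise β-catenin throughout a fibroblast, nucleus included, without activating Wnt transcription. Add a background-subtracted, per-cell nuclear:cytoplasmic ratio to help distinguish this, first checking that Wnt3a raises it in your dim cells. The TGFβ effect varies between systems and may not apply to L cells, so confirm hits with Axin2 qPCR or TOP/FOPflash.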